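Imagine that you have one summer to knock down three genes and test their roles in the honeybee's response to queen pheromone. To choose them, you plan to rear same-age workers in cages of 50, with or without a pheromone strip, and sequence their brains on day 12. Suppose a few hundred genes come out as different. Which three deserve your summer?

You'll be tempted to take the three smallest p-values. But think about whose brains those are. By day 8, even in a pitch-dark incubator, some caged workers are nurse-like and others forager-like. Count the brain genes that differ between them, and you get roughly ten times the number for gut microbiota treatments. Draw the states unevenly, and you could spend months on genes unrelated to pheromone.

So plan ahead. Sample many cages randomly, record weights and blind hypopharyngeal gland scores, and freeze brains and carcasses at −80°C. Each gutted thorax and abdomen goes into hexane for ten minutes, and the extract, concentrated to about 100 µL, goes through GC–MS. Cluster relative hydrocarbon peak areas, using Euclidean distances and Ward's criterion, beside source-hive nurses and returning pollen foragers.

Do your bees join both camps? Then try classifying them before selecting brains, and balance the treatments. We can't assume that sharpens the list, and if pheromone changes state, you'll lose some real signal. Run a small balanced comparison first, and examine your candidates within each state before you pick your three.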